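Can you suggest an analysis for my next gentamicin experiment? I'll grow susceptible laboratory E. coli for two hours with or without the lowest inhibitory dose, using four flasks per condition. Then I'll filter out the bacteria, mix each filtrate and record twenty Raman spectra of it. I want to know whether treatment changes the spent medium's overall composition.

The standard approach is averaging, whose weakness is that opposite changes cancel. That matters for single-cell spectra of susceptible laboratory E. coli, where gentamicin shifts cells both ways and leaves some unaltered. Your spectra, however, will come from mixed filtrate. All twenty sample the same liquid, which already holds the net change you want.

Remove background, allowing for the added drug with a matching medium blank, and average the twenty readings for each flask. Then compare treated with untreated means, using the four flasks per condition as your replicates.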